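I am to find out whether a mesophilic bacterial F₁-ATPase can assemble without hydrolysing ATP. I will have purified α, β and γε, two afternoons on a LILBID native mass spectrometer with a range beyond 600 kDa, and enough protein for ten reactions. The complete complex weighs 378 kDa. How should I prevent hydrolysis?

The obvious worry is the complex's size, but it falls well within range. More troubling is that I must disable one function while trusting that its neighbours survive. Shared parts make that unreliable. In the ion channel ASIC3, mutations that seem to remove a drug's binding site may instead disturb the channel's gating.

If my substitute nucleotide also disturbed subunit contacts, I would wrongly declare hydrolysis necessary. Analogues are not interchangeable here: AMP-PNP can stop at α₂β₂γε while ADP and ATPγS give full rings, apparently because the third αβ pair is especially demanding. Other labs' findings vary, so I need to check each ligand.

I will run ATP, ADP, ATPγS, AMP-PNP and no nucleotide in duplicate, with subunits at 3:3:1, for an hour at 4 °C. Nucleotide and MgCl₂ stay at 2 mM each through measurement. I will score the largest species in each, trusting an absence only when ATP shows 378 kDa.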